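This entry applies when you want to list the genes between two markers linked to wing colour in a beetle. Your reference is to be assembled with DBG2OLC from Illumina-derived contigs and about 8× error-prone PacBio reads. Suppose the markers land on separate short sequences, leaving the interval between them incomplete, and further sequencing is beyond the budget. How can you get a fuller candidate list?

Revisit the contigs that went into the assembly, since a list drawn from two fragments can miss genes between them. DBG2OLC relies on contigs as anchors for matching long reads. In Stegodyphus dumicola, a spider, assembly from roughly 9× PacBio reads becomes longer and more continuous when contigs are filtered by length and read depth, although most are removed. Only a comparison on your own data will show whether the beetle responds that way.

1. Graph depth against length for your contigs, and read off the depth around which the long ones concentrate.

2. Keep the full set as a control. Create a second set containing only contigs over 300 bp, and a third that additionally requires 0.5 to 1.5 times that depth. For a heterozygous beetle, also test a lower minimum, as real sequence can appear at half depth.

3. Put every set through DBG2OLC under matching conditions. Specify `LD 0` to regenerate the compressed reads. Begin with the spider-tuned values `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Excluding long reads under 1 kb is reasonable.

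4. Rank the outputs by total size and N50, the length such that pieces at least that long make up half the assembly.

5. If a filtered version leads, polish it and the control with Pilon, using every short read that passed quality control. Compare missing and duplicated conserved genes with BUSCO, and see how well short reads map.

6. Map the long reads to each version and count sites where several alignments end together. Look closely between your markers, because a false join there would put unrelated genes on the list.

Retain the control if filtering brings no improvement or degrades these checks. Failing that, prefer length filtering alone unless adding depth limits does better. Place the markers on the chosen assembly, list its candidates, and report any remaining gap.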